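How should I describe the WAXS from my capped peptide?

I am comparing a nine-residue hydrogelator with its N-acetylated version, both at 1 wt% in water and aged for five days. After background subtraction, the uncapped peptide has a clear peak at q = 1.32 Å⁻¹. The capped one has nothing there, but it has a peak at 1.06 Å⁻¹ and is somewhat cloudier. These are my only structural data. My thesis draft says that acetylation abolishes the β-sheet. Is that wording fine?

Best answer: I would change it, because β-sheet fibrils can lack that reflection. Using d = 2π/q, your spacings are 4.8 and 5.9 Å. Reflections come from the whole lattice, so obliquely packed strands can remain 4.8 Å apart without giving a peak there. Your 5.9 Å could be the distance between stacked sheets, even though 8–12 Å is more familiar.

For now, write: "Acetylation changes the packing. The new peak may reflect sheet stacking, and β-sheets are not excluded."

The deciding measurement is amide I infrared spectroscopy. Remove trifluoroacetate and measure in D₂O, matching the concentration, acidity, counterion and age of the scattering sample. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even alongside a disordered component near 1650 cm⁻¹. Then look for fibrils by cryo-EM and SAXS.

If you find both the band and fibrils, report differently packed β-sheets. Keep the stacking assignment tentative, since it rests on analogy and needs aligned-sample diffraction to test it. If the band is missing too, consider other conformations.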